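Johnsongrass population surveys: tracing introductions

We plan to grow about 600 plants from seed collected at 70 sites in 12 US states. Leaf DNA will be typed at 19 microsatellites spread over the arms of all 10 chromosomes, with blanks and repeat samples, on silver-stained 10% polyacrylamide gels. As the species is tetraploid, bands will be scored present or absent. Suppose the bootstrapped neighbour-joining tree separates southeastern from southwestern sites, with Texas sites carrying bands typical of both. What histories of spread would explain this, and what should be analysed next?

The obvious reading is that separate introductions in the Southeast and Southwest spread and met in Texas. Selection could imitate this if the bands tracked adaptation to wet and dry climates. However, microsatellites are mostly neutral, these are scattered over all ten chromosomes, and many would have to be linked to genes selected along the same divide. One or two such loci are unlikely to create a well-supported split, as dropping each locus in turn should confirm.

Other histories could give the same tree, including spread outward from Texas with loss of different bands in each direction, or divergence from one introduction followed by renewed contact. Next, run admixture clustering suited to dominant polyploid data, compare band richness and private bands between regions, and test isolation by distance. Texas plants with intermediate ancestry would support interbreeding, whereas two distinct types would suggest mixed seed. Herbarium dates and Old World samples would help establish direction and sources.

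The pattern can be read as population history, with two introductions meeting in Texas as the leading hypothesis.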